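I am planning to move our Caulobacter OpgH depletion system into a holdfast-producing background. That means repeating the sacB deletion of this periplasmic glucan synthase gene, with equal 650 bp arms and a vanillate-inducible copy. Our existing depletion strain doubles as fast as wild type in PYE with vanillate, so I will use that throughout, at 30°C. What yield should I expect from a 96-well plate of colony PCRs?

Your doubling time describes cells that are past the hard part. It doesn't test whether a cell can get through transformation and two selections with one of its defences abnormally regulated. Where those stages remove the desired cells, the yield falls below what recombination predicts, however vigorous the eventual strain would be.

Your arms suggest about 48 positives, but I would be prepared for none. Making OpgH depletion strains can fail in PYE, probably because its low osmolarity is the very condition in which the envelope relies on glucans. There are no measured recovery frequencies, and your background might differ, but the danger is that you would read an empty screen as a lethal interaction with holdfast production.

Do the rebuild in M2G containing 0.5 mM vanillate, including recovery, integrant selection, outgrowth, sucrose plates and patches. Colonies will be slower, so allow three to five days each time. Start with only 24 sucrose-resistant, kanamycin-sensitive candidates. If none has the deletion, the frequency is likely below about 12%, and you should recheck the medium and complementation before filling the other 72 wells.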